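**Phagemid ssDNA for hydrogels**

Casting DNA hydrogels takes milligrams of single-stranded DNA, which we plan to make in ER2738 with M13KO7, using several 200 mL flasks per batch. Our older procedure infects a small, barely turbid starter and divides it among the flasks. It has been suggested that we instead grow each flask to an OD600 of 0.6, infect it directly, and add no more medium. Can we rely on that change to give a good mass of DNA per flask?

The change works in DH12S with M13KO7, where a 200 mL flask can give over 300 µg. Without it, that host gives several-fold less from infection at OD600 0.05–0.1, and can give nothing detectable when infected cells are diluted and regrown. For ER2738, it is a good starting bet that needs confirming, particularly as other groups' results are not uniform.

1. **Grow four 20 mL cultures, two to OD600 0.1 and two to 0.6.** Use the phagemid intended for the hydrogels, since the backbone could matter. Duplicates help separate a real difference from flask variation.
2. **Add three plaque-forming units (PFU) per cell.** This means about 5 × 10⁹ and 3 × 10¹⁰ PFU respectively, enough to infect nearly every cell. A larger dose buys no extra DNA in DH12S.
3. **After two hours, dilute part of each dense culture by the factor used in the older procedure.** This tests expansion separately from density at infection. Do not assume that a smaller dilution would be harmless.
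4. **Apply kanamycin selection and grow everything overnight.** Identical handling keeps the comparison fair.
5. **Precipitate particles from equal volumes of supernatant, digest with proteinase K, and run an agarose gel.** The phagemid band reports the product, whereas turbidity reports only growth.
6. **Choose the procedure from the gel.** Keep the older one if the yields are similar, and otherwise take the best condition. Use that yield to estimate how many flasks a batch needs.
7. **If dense infection wins, grow every flask at its full 200 mL to 0.6 and add about 3 × 10¹¹ PFU.** Select and grow overnight with no further medium, so that production matches the pilot. When a casting needs more DNA, grow more flasks and infect each one directly.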